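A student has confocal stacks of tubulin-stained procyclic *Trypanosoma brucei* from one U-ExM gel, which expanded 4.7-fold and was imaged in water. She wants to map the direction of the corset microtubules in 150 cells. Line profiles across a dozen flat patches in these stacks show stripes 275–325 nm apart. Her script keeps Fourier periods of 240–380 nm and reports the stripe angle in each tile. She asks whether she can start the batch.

**1. Her window is built around spacings taken from these very stacks. Why does that matter?**

Windows can miss when they come from an electron microscopy spacing multiplied by the gel factor, because a structure need not expand as much or as little as its gel. Her profiles measure the expanded corset directly, so whatever it did during expansion is already included.

**2. Does she need to change anything before running the script?**

No. The range of 240–380 nm covers her measurements with room on both sides, and the structure, gel and imaging medium are the same throughout. She should run the batch, keeping frequencies of about 2.6–4.2 cycles/µm.

**3. How does she get the direction in each tile?**

She averages the planes containing the corset layer nearest the coverslip, computes the Fourier transform and finds the strongest peak within the window. The microtubules run perpendicular to the line joining that peak to the origin. The gel factor does not enter this calculation.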